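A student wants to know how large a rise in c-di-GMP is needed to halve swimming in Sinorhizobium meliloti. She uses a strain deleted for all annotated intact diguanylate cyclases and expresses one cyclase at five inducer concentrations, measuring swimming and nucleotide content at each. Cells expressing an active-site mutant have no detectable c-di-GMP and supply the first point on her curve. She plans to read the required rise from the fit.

**Question 1. Does her first point represent the strain before add-back?**

She cannot tell. An inactive cyclase can lower c-di-GMP below detection in a deletion strain that otherwise holds about as much as wild type. If that happened here, her curve starts too low and she could overstate the required rise. The protein might also alter swimming without catalysis, shifting the value she is trying to halve.

**Question 2. How should she obtain the required rise?**

She should grow the deletion strain with empty vector (E), active enzyme (A) and inactive enzyme (I), plus wild type with empty vector. At each inducer concentration, she matches antibiotics and growth phase and measures both c-di-GMP and swimming in all four.

E supplies the starting point on both axes. She finds the c-di-GMP level at which A swims half as well as E, then subtracts E's level. I minus E reveals the dead protein's own effect, while A minus I tests dependence on catalysis. If I slows swimming as much as A does, she cannot credit the slowing to synthesis.

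Readings below the detection limit L are upper bounds. If only I is undetectable, its reduction is at least E/L-fold. If E is also undetectable, she reports no detectable accumulation under those conditions and states L.

**Question 3. How could E contain c-di-GMP, and how would she find out?**

A cyclase pseudogene may retain a working catalytic domain after its stop or frameshift. She should look for such domains and nearby start codons, then express each candidate through its intact ortholog's stop position, tagged at both ends to reveal fragments. Candidates that raise c-di-GMP over empty-vector and domain-deleted controls are then deleted and compared with the immediate parent.

Support for suppression and pseudogene activity comes from one strain, and findings elsewhere are mixed. She should verify her own result with a riboswitch reporter across times and conditions.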